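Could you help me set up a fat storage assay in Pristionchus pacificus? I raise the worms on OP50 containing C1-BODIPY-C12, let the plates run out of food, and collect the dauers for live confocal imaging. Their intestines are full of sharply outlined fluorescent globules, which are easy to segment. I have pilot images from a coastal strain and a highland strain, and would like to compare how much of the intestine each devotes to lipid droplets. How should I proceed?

First find out what the globules are, because brightness cannot tell you. Even within C. elegans, the answer changes with stage. Fed C1-BODIPY-C12 is strongest in lysosome-related gut granules in late non-dauer larvae, whereas the bright structures of new daf-2 dauers are mainly lipid droplets. Neither assignment can be assumed for starved dauers of another species. Counting everything might measure granules, while rejecting bright objects might throw away the fat.

1. Control dauer age. Start synchronized cultures, note when dauers appear, and collect both strains at the same interval afterwards. An exhausted plate can hold dauers of very different ages.

2. Provide dye from the first feeding stage, since dauers do not eat.

3. Seek a mutant without gut granules, comparable to C. elegans glo-4. Verify their absence in your species, for instance by loss of intestinal birefringence and autofluorescent puncta.

4. Image that mutant beside its parent strain as dauers of the age you will assay, keeping dye concentration, laser power and gain constant. This is the deciding step, and doing it in feeding larvae would not answer your question. Globules that remain indicate little contribution from granules. Globules that are lost were probably granules, in which case you should switch to fixed staining.

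5. Get positive evidence for droplets. Fixed BODIPY or Oil Red O should reproduce the live distribution and any strain difference. Where practical, check that a tagged droplet protein surrounds the globules, or that they float with the triglyceride-rich fraction when a lysate is ultracentrifuged. Without a suitable mutant, base your comparison on the fixed samples.

6. If the checks agree, segment the globules, including the brightest, and divide their total area by intestinal area in equivalent optical sections from each animal.

Report the species, dauer age, induction conditions and labelling method, and repeat the validation if any of them changes.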